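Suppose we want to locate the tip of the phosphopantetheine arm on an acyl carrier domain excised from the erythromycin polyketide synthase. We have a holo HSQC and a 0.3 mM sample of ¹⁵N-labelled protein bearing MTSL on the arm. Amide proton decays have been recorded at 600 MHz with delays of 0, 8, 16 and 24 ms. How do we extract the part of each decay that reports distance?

The customary answer is to compare against a second sample carrying diamagnetic ATSL, but that substitution can change how the arm moves.

To see why this matters, write the measured rate as R₂(para) = R₂(intrinsic) + Γ₂, where Γ₂ scales with the average inverse sixth power of the electron-proton distance. Subtracting a reference leaves Γ₂ + R₂(intrinsic) − R₂(reference). The last two terms reliably cancel only if both samples occupy the same conformations.

ATSL can restrain the arm in two slowly exchanging states with one mass. A nearby amide then divides its intensity into fractions p and 1 − p. Using the first peak multiplies I(para)/I(reference) by about 1/p, roughly two for similar populations, so distances come out too long.

We therefore need the smallest change that removes the unpaired electron, which is adding one hydrogen atom. Treat the measured sample with 1.5 mM ascorbic acid for two hours at 25 °C. Verify the pH and complete signal recovery, repeat the delays, and take Γ₂ = R₂(para) − R₂(reduced). Since the evidence for splitting rests on a single protein, test your own reference for extra peaks against holo.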